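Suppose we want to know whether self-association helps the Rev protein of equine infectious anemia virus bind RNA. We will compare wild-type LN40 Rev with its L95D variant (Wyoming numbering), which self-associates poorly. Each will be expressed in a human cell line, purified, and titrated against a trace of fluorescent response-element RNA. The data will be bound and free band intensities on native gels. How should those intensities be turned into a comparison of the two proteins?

Start from the events that produce a signal. In a cellular export assay, Rev must reach the nucleus before it can bind RNA and carry it out. L95D disrupts nuclear localization as well as self-association in human lines, so lost export cannot be assigned to self-association. That assay calls for E109K (LN40 numbering) or L95D with an added nuclear localization signal.

A shifted band arises differently. Purified protein meets RNA in a tube, at a concentration set by pipetting. Nuclear import never enters the calculation, whichever cells made the protein, so unmodified L95D is suitable.

After background subtraction, the bound intensity B and free intensity U report the two RNA populations. The fraction bound is therefore f = B/(B + U), with all shifted bands counted in B. Because RNA is present in trace amounts, free protein approximately equals added protein, P. Describe the curve with f = Pⁿ/(Kⁿ + Pⁿ), where K is the half-saturating concentration and n is the apparent cooperativity.

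Titrate wild type and unmodified L95D over the same range, fit both curves, and compare K and n.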